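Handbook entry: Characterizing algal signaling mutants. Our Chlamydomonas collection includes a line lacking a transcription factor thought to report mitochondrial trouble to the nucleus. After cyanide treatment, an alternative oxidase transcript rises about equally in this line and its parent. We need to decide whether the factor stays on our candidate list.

Keep the candidate until you have validated the stimulus.

1. Repeat with antimycin A and myxothiazol, because cyanide may induce through a second route that hides the factor's role.
2. Divide the mutant's rise over its untreated level by the parent's rise, using linear values. Low ratios with both selective inhibitors implicate the factor.
3. Compare treated and untreated cells lacking Complex IV. Continued cyanide induction cannot come from inhibiting that complex.

Such masking occurs in Candida albicans, but algae need their own controls.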